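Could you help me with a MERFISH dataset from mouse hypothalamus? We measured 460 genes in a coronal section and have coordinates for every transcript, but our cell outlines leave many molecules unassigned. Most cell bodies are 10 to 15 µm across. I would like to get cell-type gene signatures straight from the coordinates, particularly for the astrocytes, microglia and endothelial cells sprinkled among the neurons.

Use independent component analysis on square bins, starting near 40 µm. Bins matching your cell bodies would be so sparse that components could collapse onto individual genes. Wider ones let markers vary together, and the analysis can still unmix your dispersed populations.

1. Build grids of 10, 20, 30, 40, 60 and 90 µm, excluding bins below five transcripts.
2. Apply sctransform, retaining all genes, then FastICA with about 100 components.
3. Make each component's most extreme weight positive by flipping its sign if needed, and require kurtosis above 3.
4. Convert loadings to z-scores within components, and count genes with |z| ≥ 3.
5. Graph the shares of components having one such gene, and three or fewer, against width. Stay comfortably above the size where they shoot up, while keeping hypothalamic nuclei distinguishable.

Trust that graph over my starting value, which has limited support, and over kurtosis, which rewards tiny bins. Before clustering, merge duplicates, remove artifacts, and verify that your three populations each show several matching markers and a sensible map.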